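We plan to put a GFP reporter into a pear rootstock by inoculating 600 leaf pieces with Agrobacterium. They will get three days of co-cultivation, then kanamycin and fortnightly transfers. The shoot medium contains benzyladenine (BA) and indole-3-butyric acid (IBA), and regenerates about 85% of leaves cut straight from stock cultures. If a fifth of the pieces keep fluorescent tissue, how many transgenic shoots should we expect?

Multiplying those figures gives about a hundred, but that borrows a rate from untreated tissue and assigns it to cells with a very different history. A recipe chosen under one set of conditions need not stay the best, or work at all, under another.

Your 85% describes ordinary leaves, whereas your shoots must come from infected cells growing on kanamycin. I suspect that a hundred is far too high, and that a shortfall would tempt you to blame gene delivery. In grapevine, a BA and IBA medium can regenerate ordinary leaves very well yet give no transgenic shoots, even with more IBA. In one cultivar, replacing it with indole-3-acetic acid (IAA) allows a few, apparently best near 2.5 mg/L BA and 0.4 mg/L IAA. Nobody knows why, and pear may behave differently.

To get a usable forecast, screen the medium again on inoculated pear leaves under selection, varying which auxin you use as well as how much. Try IBA and IAA in 0.1 mg/L steps, starting with 0.1–0.5 mg/L, at several BA doses around your usual one. Include your present recipe, keep each combination from preculture through shoot formation, and base your expectation on independent fluorescent shoots per inoculated piece.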